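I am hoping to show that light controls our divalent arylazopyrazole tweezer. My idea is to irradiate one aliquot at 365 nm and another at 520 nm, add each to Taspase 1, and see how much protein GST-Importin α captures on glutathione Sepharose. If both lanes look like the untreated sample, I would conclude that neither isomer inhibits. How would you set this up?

Unchanged lanes would not justify that conclusion, since most compounds like yours adhere to these beads and leave the blot uninterpretable. A pull-down counts only after bait-free beads, exposed to prey and tweezer, wash free of yellow and retain prey just as with solvent.

I would start with fluorescence anisotropy. Give each isomer a fixed preincubation with Cy5-labelled Taspase 1 loop, titrate Importin α, and calculate apparent KD over uninhibited KD. Peptides may be easier to block and may miss isomer effects, so base your claim on retesting both isomers against full-length protein without resin.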